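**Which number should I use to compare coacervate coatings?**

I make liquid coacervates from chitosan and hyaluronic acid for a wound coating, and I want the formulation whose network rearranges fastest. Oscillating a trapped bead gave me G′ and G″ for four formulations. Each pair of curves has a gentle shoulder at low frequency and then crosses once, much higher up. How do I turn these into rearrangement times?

**Best answer:** That shoulder suggests a slower relaxation than your crossing shows. Once a fast conformational mode has over roughly a quarter of the network mode's viscosity, the inverse crossover frequency lies nearer the fast time. It can be severalfold to over tenfold too short and select the wrong coating.

Fit both curves together to two Maxwell components, with ω in rad/s and shared, nonnegative viscosities ηᵢ and times τᵢ:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Compare your formulations by the longer fitted time.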